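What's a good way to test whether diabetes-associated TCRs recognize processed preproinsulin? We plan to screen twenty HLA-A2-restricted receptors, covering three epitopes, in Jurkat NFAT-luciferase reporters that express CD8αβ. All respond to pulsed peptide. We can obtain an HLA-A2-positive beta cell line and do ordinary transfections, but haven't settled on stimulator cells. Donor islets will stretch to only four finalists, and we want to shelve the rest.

People usually warn that Jurkat lacks the CD8 that many class I-restricted receptors need, but yours have it.

Think instead about using a substitute for the real tissue to rule things out. Each substitute offers its own quantity and selection of peptides. Where one epitope is scarce, receptors against it can look dead, however clearly the parent protein is expressed.

If the beta cell line were your only stimulator, a dark well could mean either a poor TCR or poor display, and you might shelve receptors that would see islets. Bright wells for another epitope wouldn't distinguish these. I'm extrapolating from limited hepatitis B evidence, where an S172-specific TCR can overlook HepG2.2.15 but respond to a higher-envelope HepG2 line and to HLA-A2 HeLa transfected with S. Antigen supply and avidity may explain that, and cell type may also be involved. Comparing stimulators should reveal whether you have a similar gap.

Start with a panel that varies expression level and lineage, and don't shelve anything simply because one line leaves it dark. I'd use the beta cell line with and without extra full-length preproinsulin, plus an unrelated HLA-A2-positive line transfected at low and high doses. Include antigen-negative versions of both backgrounds, and equalize TCR-positive reporter numbers.

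Read the results one epitope at a time. A stimulator's negatives count only after some TCR against that epitope gives an antigen-dependent signal on it. Choose your four from the specific responders, and keep any wholly silent epitope group for retesting with more antigen in another cell type.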